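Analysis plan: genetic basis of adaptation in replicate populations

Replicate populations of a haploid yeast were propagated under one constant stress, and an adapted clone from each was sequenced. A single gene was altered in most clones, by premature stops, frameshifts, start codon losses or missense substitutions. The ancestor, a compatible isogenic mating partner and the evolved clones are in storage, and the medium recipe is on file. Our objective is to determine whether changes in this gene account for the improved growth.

Rationale. The primary test will be reconstruction of the observed alleles. A spectrum rich in disruptive mutations does not guarantee that removing the gene reproduces them. The deletion may even grow worse than the ancestor under selection, so testing it alone could dismiss a true cause. Deletions frequently do match, and the limited evidence for reversals gives no reliable rate or size. We will therefore measure equivalence directly.

Strains. We will select several alleles, with at least one missense change and one apparent null. Each will be introduced, base for base, at the native locus of the ancestor, with surrounding coding and regulatory sequence preserved. Any marker will also be inserted identically in the wild-type control. These constructions take priority over a deletion, which will serve only as a comparator.

Assay. The ancestor, reconstructions, corresponding evolved clones and any deletion will be spotted side by side in tenfold dilutions on the original selecting medium and on unstressed medium. Related stresses and pathway reporters will not replace this assay, since strains can agree on both while responding oppositely to the selecting condition.

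Decision rules. An allele will be judged sufficient if its reconstruction matches its evolved clone. It will be treated as equivalent to the deletion only if those two also match under selection. Sensitivity of the deletion will not count as grounds for dropping the gene. A mismatch would suggest residual or altered function without proving either.

Independent check. Evolved clones will be backcrossed and tetrads scored, with two resistant spores per tetrad indicating one locus. About twenty resistant and twenty sensitive spore clones will be sequenced as separate pools. Causal or tightly linked variants should approach 100% of reads in the former and 0% in the latter, while unlinked passengers should remain around 50%. Heterozygous diploids will also be scored, but recessiveness will not be read as complete loss. Where a reconstruction falls short, the cross will be used to locate additional contributing mutations.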